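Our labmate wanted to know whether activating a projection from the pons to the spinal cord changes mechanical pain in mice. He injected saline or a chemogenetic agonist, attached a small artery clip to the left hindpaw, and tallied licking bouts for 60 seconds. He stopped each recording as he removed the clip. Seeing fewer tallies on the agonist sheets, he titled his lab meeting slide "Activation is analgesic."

The tallies cannot support that title yet. Mice in greater pain may shake the paw so much that they lick less. He should rescore the videos for seconds of shaking and give that outcome equal standing with licking. He also needs new recordings that continue about five minutes past removal, when controls soon settle but sensitized mice keep licking. Increased shaking followed by prolonged licking would mean that activation heightened the response. Analgesia remains a fair conclusion only if responding drops with no other pain behavior taking over and the mice move normally.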